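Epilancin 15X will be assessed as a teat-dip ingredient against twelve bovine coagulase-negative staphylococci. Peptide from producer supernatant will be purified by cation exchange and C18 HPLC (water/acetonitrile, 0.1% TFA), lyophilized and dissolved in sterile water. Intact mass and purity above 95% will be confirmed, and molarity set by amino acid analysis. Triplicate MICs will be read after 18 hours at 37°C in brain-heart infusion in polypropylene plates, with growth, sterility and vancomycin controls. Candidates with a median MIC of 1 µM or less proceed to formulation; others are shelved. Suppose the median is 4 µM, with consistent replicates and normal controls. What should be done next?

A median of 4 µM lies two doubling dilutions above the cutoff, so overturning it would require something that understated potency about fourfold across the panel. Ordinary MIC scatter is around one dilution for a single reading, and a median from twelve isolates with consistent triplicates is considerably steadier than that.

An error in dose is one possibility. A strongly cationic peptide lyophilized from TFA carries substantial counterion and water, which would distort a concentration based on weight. With molarity set by amino acid analysis the dose is right, although no step has removed the trifluoroacetate itself. Could the salt form alter potency? Only one form was tested, so consistent replicates and normal controls cannot say.

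In experiments, epilancin 15X has been found to look much weaker as the trifluoroacetate salt, even at counterion levels harmless to bacteria. That is a limited observation, without a known mechanism, and calculation would not have predicted it. The 4 µM median may therefore understate the peptide.

Before deciding, freeze-dry it from 2 mM HCl at least three times, redissolve it in water and remeasure its concentration. Retest both salts side by side, and shelve it only if the exchanged peptide still exceeds 1 µM.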